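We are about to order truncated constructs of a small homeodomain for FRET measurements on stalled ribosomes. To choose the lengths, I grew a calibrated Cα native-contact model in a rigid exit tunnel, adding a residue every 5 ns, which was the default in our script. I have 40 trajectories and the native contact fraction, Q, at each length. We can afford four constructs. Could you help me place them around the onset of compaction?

Before ordering, make sure the onset stays put when growth is slower. Your stalled chains will have ample time to spread along the tunnel, whereas the simulated ones had 5 ns per residue. If addition outruns outward diffusion, Q can be inflated, apparently by crowding, and you could order constructs that are too short. This can happen even when the complete fold appears only after release.

1. Release several finished chains and time their escape. If this takes far longer than 5 ns, treat it as a rough warning.

2. Most importantly, run 40 new trajectories at 50 ns per residue and overlay the mean Q profiles with standard errors. If they disagree, compare 50 with 500 ns, continuing until an interval matches its slower partner.

3. Halt growth at the candidate lengths and see whether Q falls. The effect has had little testing and has no known correction factor, so this direct check is worthwhile.

4. From the validated profile, choose one length before the rise, two within it and one beyond it. If the rise has disappeared, model constructs with a C-terminal linker before buying any.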